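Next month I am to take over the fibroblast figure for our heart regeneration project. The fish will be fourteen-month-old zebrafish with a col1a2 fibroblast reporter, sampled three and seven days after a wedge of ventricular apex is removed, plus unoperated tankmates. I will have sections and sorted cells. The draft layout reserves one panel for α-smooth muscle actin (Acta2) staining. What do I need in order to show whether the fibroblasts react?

That panel cannot answer my question. Adult zebrafish fibroblasts react to resection with no detectable Acta2 induction, so I would be photographing a real response and seeing no change.

I need the things that do increase. I'll count reporter-labelled cells on both days, then assay the activation genes postnb and fn1a/b in fibroblasts pooled with epicardium, the heart's outer sheet. The tankmates will give me both baselines. Any Acta2+ cell must show the reporter too before I describe it as a fibroblast. I'll redraw the figure around the reporter counts and gene expression.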